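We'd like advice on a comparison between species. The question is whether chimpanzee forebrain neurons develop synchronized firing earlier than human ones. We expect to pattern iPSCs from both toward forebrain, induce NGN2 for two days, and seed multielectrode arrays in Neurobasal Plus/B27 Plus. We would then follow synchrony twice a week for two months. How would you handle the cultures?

I would change the seeding medium. In human NGN2 neurons, Plus at replating causes a posterior shift even after forebrain patterning, and the cells keep spiking, so recordings may give no warning. Whether chimpanzee cells respond likewise is unknown, but waiting costs little, and unequal shifts could masquerade as a species difference.

Treat the two species identically. Pattern and induce as planned, seed every array in ordinary Neurobasal with retinoid-free B27, and bring in the Plus base and supplement together once seven days have passed.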